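Seeing one batch of peptide–mRNA particles harm cells less than another, a hasty reader might credit better mixing. Age alone could explain it. Weeks of refrigeration can make the same recipe milder, possibly because excess peptide is taken up by the particles or the tube wall.

Similarly, an older gel sample may suggest better coupling between the proteins SpyCatcher and SpyTag. They can apparently continue linking after being boiled in detergent, perhaps because one refolds. In both cases, unequal waiting passes for a real difference between preparations.

Exercise

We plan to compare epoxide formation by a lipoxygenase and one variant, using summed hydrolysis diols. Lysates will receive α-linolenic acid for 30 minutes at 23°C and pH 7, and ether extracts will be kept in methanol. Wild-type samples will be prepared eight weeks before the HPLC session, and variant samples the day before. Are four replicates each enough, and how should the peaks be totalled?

Solution

Storage time differs systematically between the groups, so continuing chemistry would bias every replicate alike. The wild-type extracts correspond to the aged batches, and the leftover partners are epoxide and methanol.

Although leukotriene A4 hydrolyses almost immediately, part of the 15,16-epoxytriene apparently survives this workup. Methanol slowly converts it into two equally abundant 9-methoxy-16-hydroxy adducts. These could look peculiar to the wild type, while diol totals would understate epoxide formation. More replicates cannot correct either error.

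Prepare both enzymes side by side and analyse promptly, using the scatter to judge whether four replicates suffice. If storage is necessary, try dry acetonitrile at −80°C under argon, validating it against fresh aliquots. Also hold equally aged methanol portions to reveal surviving epoxide. For those, confirm the adducts by GC/MS, label them solvent artifacts, and total them with the hydrolysis diols.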